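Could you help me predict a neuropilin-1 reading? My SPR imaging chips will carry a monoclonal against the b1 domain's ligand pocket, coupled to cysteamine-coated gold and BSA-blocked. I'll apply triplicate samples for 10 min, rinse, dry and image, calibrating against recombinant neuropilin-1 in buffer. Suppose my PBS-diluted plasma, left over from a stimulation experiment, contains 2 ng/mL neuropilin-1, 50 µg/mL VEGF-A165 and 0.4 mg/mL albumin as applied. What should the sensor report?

Let's follow the sample onto the chip. Cysteamine anchors the antibody, but leftover amines can also attract negatively charged plasma proteins. BSA covers much of that surface, and albumin at 0.4 mg/mL has no particular reason to mask neuropilin-1. PBS preserves native binding, rinsing removes loose protein, and drying leaves any residual salt as apparent bound mass. With a final water rinse and a reference spot, we would expect these to contribute only modest background.

Now we come to the VEGF-A165 left from the stimulation. Its C-terminal tail binds the b1 pocket, exactly where our antibody needs to bind, and nothing in our handling separates the two beforehand. At 50 µg/mL we have roughly 1.2 µM VEGF dimer against roughly 20 pM neuropilin-1. To halve the free receptor, VEGF need only reach its dissociation constant. If we allow a rough range of a few nanomolar to 100 nM for that constant, only about 0.2 to 8% of the pockets remain open. In our buffer standards, they are all available.

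Could the antibody win anyway? Complexes do dissociate, and a dense, tight-binding surface will capture some of the released receptor. But micromolar VEGF rapidly refills the pockets, and we allow only ten minutes before rinsing the uncaptured complexes away. Nor will VEGF's extra mass compensate, since receptor captured through that pocket has had to let its VEGF go.

We should therefore expect a reading well below 2 ng/mL, plausibly a few tenths of a ng/mL or less and possibly indistinguishable from the blank. It will reflect accessible pockets and underestimate total neuropilin-1. We can measure the suppression by running the 2 ng/mL standard with and without 50 µg/mL VEGF-A165. To measure the total, we should use a capture antibody against an epitope outside the VEGF-binding region and confirm recovery with the same spike.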